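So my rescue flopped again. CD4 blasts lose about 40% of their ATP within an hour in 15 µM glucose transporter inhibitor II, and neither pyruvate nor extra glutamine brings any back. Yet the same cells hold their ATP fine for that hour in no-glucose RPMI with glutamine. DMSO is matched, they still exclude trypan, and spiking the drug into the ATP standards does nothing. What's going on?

My best bet is that the inhibitor also impairs mitochondrial ATP production. In activated CD4 cells it can lower respiration at around your 15 µM, before glycolysis is fully blocked, though this may not hold in every setup and needs checking in yours. If it only blocked glucose entry, glucose withdrawal should mimic it, and pyruvate or glutamine ought to help. Neither fuel can rescue cells whose respiration is blocked or uncoupled.

The other serious possibility is that your no-glucose medium still contains glucose. Ordinary FBS at 10% contributes roughly 0.5 mM, which, along with carryover, can easily support an hour of glycolysis. The drug could then be on target in blasts that can't raise respiration enough to compensate. If you already wash well and use dialyzed serum, this is unlikely.

One plate should separate these. Wash the cells twice and put them in glutamine-containing RPMI with dialyzed serum, with or without 10 mM glucose. Give each DMSO, inhibitor at about 2, 5 and 15 µM, or 1 µM oligomycin, and read ATP at 15 and 60 minutes. Keep serum and cell density identical, since both can change the free drug concentration. Oligomycin without glucose should collapse ATP, confirming that those cells depend on their mitochondria.

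If the inhibitor lowers ATP with no glucose to transport, it is doing something else. If strict withdrawal now reproduces the drop and the drug adds nothing, residual glucose was the explanation.

Should it look off target, inject the same doses and DMSO during an oxygen consumption run in glucose-free medium with glutamine. A prompt fall suggests inhibition of respiration or ATP synthase, while a rise in oligomycin-pretreated wells indicates uncoupling. After about 25 minutes, add 1 g/L glucose, then 4.5 g/L 2DG, to read glycolytic inhibition from the acidification rate. Without a Seahorse, TMRE staining with an FCCP control will reveal depolarization, although a normal signal won't exclude ATP synthase inhibition.

I'd pause the rescues and check 2DG uptake across the same doses, looking for one that blocks transport but leaves ATP and respiration unchanged in glucose-free medium. There may well be none, since even low doses can disturb respiration. In that case, use glucose withdrawal and add-back as your main approach, backed by BAY-876 at around 0.1 to 1 µM. Check respiration there too, and verify uptake, because blasts also express GLUT3. WZB117 is a poor substitute, as it can lower respiration in these cells far below the dose that fully blocks glycolysis.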